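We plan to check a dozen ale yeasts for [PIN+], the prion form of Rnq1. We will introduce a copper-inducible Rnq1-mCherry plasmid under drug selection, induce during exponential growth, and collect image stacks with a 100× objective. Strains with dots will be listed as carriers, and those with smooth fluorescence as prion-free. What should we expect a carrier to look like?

Best answer: Your microscope locates the tag, and you are assuming that the protein is in the same place. Any marker that survives leaving its owner can break that assumption. Immunologists meet this when natural killer cells pick up the marker CD3 by touching T cells. It still stains perfectly well, so they get discarded as T cells.

In your yeast, the separation could come from cleavage. Red fragments lacking the aggregating region would spread through the cell and resemble soluble Rnq1. A carrier might therefore show dots, but it might also look smooth and land on your prion-free list.

I can't say that this happens with Rnq1, but there is a close precedent. Diffuse Sup35NM-mCherry is no proof of [psi-], since known [PSI+] strains usually give that picture as well, probably through soluble cleavage products that still fluoresce. There the answer is to score with Sup35NM-GFP or Sup35NM-TagRFP-T. I would likewise build Rnq1-GFP, and induce both of your fusions in known [PIN+] and [pin-] strains under identical conditions. A usable construct should clearly separate the two. Leave any smooth ale strain undetermined until the construct used on it has revealed existing aggregates in the known carrier.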